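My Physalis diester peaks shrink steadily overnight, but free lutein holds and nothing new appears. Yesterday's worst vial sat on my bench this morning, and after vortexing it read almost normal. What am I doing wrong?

Your diesters are almost certainly coming out of solution in the autosampler, probably crystallising slowly because the tray is chilled. They are much less soluble than free lutein in cold, polar solvent, and warming and vortexing wouldn't reverse degradation.

Set the tray to 20 °C, since cold diesters can drop out even with MTBE present, and control oxidation with 0.1% BHT instead. Redissolve in something stronger, such as 1:1 methanol/MTBE, and dilute the richest extracts. Use amber vials with tight caps, and inject about 5 µL to keep early peaks sharp. Check by reinjecting your richest extract hourly overnight. If it drifts down more than 5%, add more MTBE or run shorter batches.

Yesterday's diester results will be low, so warm those vials in the dark, vortex and rerun them. Do that before transferring any liquid, or you'll leave the esters behind.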